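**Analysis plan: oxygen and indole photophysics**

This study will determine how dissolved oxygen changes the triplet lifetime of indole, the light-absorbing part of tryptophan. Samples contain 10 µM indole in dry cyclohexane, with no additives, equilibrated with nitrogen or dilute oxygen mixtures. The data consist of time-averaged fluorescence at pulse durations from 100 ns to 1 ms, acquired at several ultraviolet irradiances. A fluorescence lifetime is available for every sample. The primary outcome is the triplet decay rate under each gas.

**Choice of model.** Triplet fits can fail for tryptophan in unbuffered aqueous acid, where light-driven protonation changes appear to raise the emission over about 0.5–10 µs. Such samples call for roughly 40 mM HEPES or Tris. Our solvent is dry cyclohexane, which supports no such acid-base equilibrium, and indole also lacks the carboxyl group implicated. We will therefore analyse the existing curves with a conventional dark-state model.

**Estimation.** All irradiances for a given gas will be fitted together. Below saturation, triplet build-up will be described by b = σΦ·τ·kisc, the product of the excitation rate, that sample's fluorescence lifetime and the intersystem crossing rate. The decay rate kt will follow from the relaxation rate, b + kt, and the amplitude, b/(b + kt). Slower dark states will be included where the long pulses require them.

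**Checks and reporting.** We will inspect residuals and verify that the triplet amplitude increases as oxygen falls. Each kt will be reported with its uncertainty, and any relaxation too fast for our shortest pulse will be marked as unresolved.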